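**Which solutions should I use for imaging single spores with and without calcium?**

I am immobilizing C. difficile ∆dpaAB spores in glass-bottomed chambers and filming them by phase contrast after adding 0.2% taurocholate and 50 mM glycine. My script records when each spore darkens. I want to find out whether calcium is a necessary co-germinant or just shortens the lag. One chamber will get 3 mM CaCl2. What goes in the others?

**Best answer**

Fill the main comparison chamber with the same germinants in ordinary buffer, adding no calcium and removing none. Spores appear to need low-micromolar calcium to carry out germination, separately from sensing larger amounts as a co-germinant. A chelated chamber loses both functions, so a field of unchanged spores would mislead you just as a flat plate-reader curve would.

If spores darken without added calcium while a ∆cspC control stays unchanged, the signal is unnecessary. Compare lag times with your 3 mM chamber to assess acceleration, keeping nonresponders in the denominator.

Reserve other chambers for an EGTA series spanning 0–50 µM, with most doses between 2 and 10 µM. Find the smallest that keeps most responsive spores from darkening. Now film four chambers containing no supplement, that EGTA dose, equimolar CaCl2, or both. Partial or full restoration suggests a trace requirement, as long as calcium by itself does not speed germination. Otherwise, that dose cannot tell the functions apart.

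Determine the dose in your own chambers, because background calcium may come from reagents or spores. Treat the cofactor explanation as provisional, since EGTA also binds other metals.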